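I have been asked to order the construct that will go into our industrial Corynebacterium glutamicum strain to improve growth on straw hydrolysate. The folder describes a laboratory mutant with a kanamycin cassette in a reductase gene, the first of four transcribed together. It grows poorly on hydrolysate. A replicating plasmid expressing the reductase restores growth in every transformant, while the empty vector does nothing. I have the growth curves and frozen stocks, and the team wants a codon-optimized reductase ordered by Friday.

Ordering one gene assumes that the reductase did the rescuing. But the cassette may also silence the other three genes, and the plasmid may have switched them back on. Even a replicating plasmid can recombine with matching chromosomal sequence. One crossover downstream of the cassette would put its promoter and an intact reductase gene ahead of those three, with kanamycin resistance retained. Two crossovers could remove the cassette.

The empty vector lacks that matching sequence, so it cannot reassure me. Nor can consistent transformants, since all could have undergone the same change. Evidence for this mechanism is indirect and its frequency is unknown, so I need to examine our own rescued strains.

1. I will grow wild type, mutant, empty-vector control and rescued clones on hydrolysate, then run RT-qPCR for the three downstream genes on the cultures that give the growth curves. This measurement matters most.
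2. In those clones, I will test for repair using chromosomal primers outside the cloned region, and for integration by pairing a vector primer with a chromosomal one. Free plasmid in a miniprep would not exclude an integrated copy.
3. I will read the results together. If growth recovers while the three genes stay silent, the reductase suffices for rescue. If their expression returns, I have only implicated the operon, and the PCRs may explain why.
4. If it is ambiguous, I will make an unmarked in-frame deletion and complement it from a distant site with minimal shared sequence, or give the original mutant only the downstream genes. Either way, I will measure expression again.
5. I will look for other alleles. Normal growth with an insertion that silences those genes equally but spares reductase function would argue against downstream loss as the sole cause.

The reductase may still be the right choice, but I will hold the order until I know.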